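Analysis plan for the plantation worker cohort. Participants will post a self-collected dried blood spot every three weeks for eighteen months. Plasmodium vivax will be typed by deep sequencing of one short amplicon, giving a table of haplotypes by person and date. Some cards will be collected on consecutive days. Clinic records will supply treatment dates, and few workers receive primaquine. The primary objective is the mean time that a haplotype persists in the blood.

The primary estimate will be reported as a probable lower bound on detectable duration unless simulations recover long durations. However deeply sequenced, one amplicon cannot distinguish persistence from a relapse carrying the same haplotype. Fitted models tend to divide long infections into brief episodes, shortening both duration and time to relapse even when credible intervals are narrow.

We will fit infection histories by MCMC, including acquisition, detection, Weibull duration, relapse, liver clearance and drug effects. Consecutive-day cards will inform the detectability prior.

We will then simulate our collection schedule over a grid of shapes, detectabilities, relapse rates and mean durations, extending to several times the fitted mean. Each dataset will be refitted under identical priors, and estimates will be plotted against truth. Every true mean producing an estimate like ours will be listed as plausible, even above the upper credible limit. This check is needed because evidence for the bias comes from one model family.

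Secondary analyses will count consecutive positives, remove relapses and omit alternate cards. Relapse frequency will be flagged as probably overstated, and no fixed correction will be applied.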